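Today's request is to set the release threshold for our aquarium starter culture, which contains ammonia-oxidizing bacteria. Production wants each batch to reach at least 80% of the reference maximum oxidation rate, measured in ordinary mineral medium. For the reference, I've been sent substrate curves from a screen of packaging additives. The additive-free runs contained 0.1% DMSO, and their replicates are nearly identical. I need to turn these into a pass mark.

This reference could let weak batches pass. DMSO at that level can lower apparent Vmax and Km alike, by some 10% to a third, with no growth penalty. I can't assume a correction: the evidence is mixed, and Nitrosospira multiformis looks more vulnerable than Nitrosomonas europaea.

I'll check our bacteria by splitting four independent washed cultures and measuring curves to saturation with and without DMSO. The pass mark will come from solvent-free Vmax. I'll include the screening data only if both parameters' paired ratios have 95% intervals inside a tolerance agreed with production.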